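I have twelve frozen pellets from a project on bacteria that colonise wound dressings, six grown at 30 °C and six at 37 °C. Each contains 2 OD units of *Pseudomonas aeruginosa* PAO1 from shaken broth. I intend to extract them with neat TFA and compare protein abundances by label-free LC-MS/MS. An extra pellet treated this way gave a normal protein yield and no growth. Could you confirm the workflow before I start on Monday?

Go ahead with 50 µL of neat TFA per pellet for 5 minutes at 55 °C, working in a fume hood under your usual biosafety procedures. Then add 450 µL of 2 M Tris base.

I would ask for a comparison with bead-beating if these were *Staphylococcus aureus*, where acid can cost most of the peptide identifications, or an organism with no track record. Your yield and plating checks would not reveal that loss. However, you have a standard *P. aeruginosa* strain, and TFA performs about as well as bead-beating in this species, so the extra work is unnecessary.

Check that the extracts are near pH 8, and take equal protein amounts forward. After reduction and alkylation, dilute roughly fivefold with water and leave overnight at 37 °C with trypsin at 1:50. Acidify, desalt and load the same peptide mass for every run.

Prepare both temperature groups together and randomise their injection order. Finally, compare normalised log intensities across the biological replicates, controlling the false discovery rate.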